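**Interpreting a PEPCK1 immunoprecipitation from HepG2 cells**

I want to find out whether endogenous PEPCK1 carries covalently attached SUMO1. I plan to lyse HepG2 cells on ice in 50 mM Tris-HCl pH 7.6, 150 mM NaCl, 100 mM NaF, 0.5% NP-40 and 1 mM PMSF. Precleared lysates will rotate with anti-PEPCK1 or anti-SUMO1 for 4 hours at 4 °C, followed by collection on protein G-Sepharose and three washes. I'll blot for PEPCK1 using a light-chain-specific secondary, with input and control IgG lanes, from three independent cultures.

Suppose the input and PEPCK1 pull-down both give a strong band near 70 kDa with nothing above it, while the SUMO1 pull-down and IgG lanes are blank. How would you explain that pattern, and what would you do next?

The 70 kDa band fits unmodified PEPCK1, and a single SUMO1 would add roughly 15–20 kDa in apparent size. The question is whether the protein on your blot still represents the protein in the cell.

Your buffer has nothing to stop the SUMO proteases. SENPs are cysteine proteases, so PMSF does little against them, and NaF targets phosphatases. NP-40 releases them in active form, while dilution and ATP depletion stop reconjugation. They can strip many substrates within minutes, and cooling is unlikely to protect a conjugate for four hours. This loss does not cancel between lanes: the input and both pull-downs share the same lysate, and cleavage simply returns modified PEPCK1 to the 70 kDa band.

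Sensitivity also matters, since often only a few percent or less of a target is SUMOylated. That could hide a shifted band in the input, and the blank SUMO1 pull-down helps only if you show that it captured conjugates.

I would therefore call this pattern uninformative about SUMOylation, because you would probably see it either way. Repeat by lysing directly in 1% SDS with fresh 20 mM N-ethylmaleimide, heating, shearing the DNA and diluting tenfold into NP-40 buffer containing N-ethylmaleimide. Immunoprecipitate in both directions and blot for both proteins. Confirm that high-molecular-weight SUMO1 conjugates survive and are captured, without relying on RanGAP1 alone, which is unusually resistant to deconjugation. A band near 85–90 kDa that reacts with both antibodies and disappears when washed immunoprecipitates are treated with SENP1 would support covalent modification.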